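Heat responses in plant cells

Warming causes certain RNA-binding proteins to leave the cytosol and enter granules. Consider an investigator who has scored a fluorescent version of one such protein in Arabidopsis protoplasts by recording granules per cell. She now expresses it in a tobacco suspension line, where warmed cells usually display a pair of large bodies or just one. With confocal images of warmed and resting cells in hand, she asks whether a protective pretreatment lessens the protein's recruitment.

The appropriate measures here are total granule area per cell and relative intensity, defined as mean granule fluorescence divided by mean fluorescence in the same cell's remaining cytoplasm, excluding the vacuole. Granule number may rise on warming yet miss partial suppression, since a diminished body is still one object. Cells without granules have zero area and no defined ratio, and their proportion is reported separately. Support for this approach is limited to a little work in mammalian cells, so the investigator should verify that gentler warming yields intermediate values.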